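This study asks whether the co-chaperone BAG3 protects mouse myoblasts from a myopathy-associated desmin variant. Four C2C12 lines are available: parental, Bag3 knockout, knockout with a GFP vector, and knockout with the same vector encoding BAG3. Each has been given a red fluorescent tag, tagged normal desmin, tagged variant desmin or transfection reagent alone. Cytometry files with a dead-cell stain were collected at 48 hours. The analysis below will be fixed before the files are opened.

Primary endpoint. For every construct, including the tag and normal desmin, the viable fraction V will be divided by V in the same line's reagent-only wells. Myoblasts lacking BAG3 may be killed by overexpression itself. A variant-to-control ratio would then drift towards one in the most vulnerable line, understating the benefit of BAG3.

Gating and baseline. Transfected samples will be gated on red cells, and reagent-only samples on the remaining gates. We will repeat the analysis with uniform gates and tabulate raw reagent-only viability.

Control validation. Evidence for control toxicity comes from a narrow range of cells, so we will measure it in all four lines. Tolerance in the untransduced knockout does not establish tolerance in its GFP derivative. Tag normalisation will be adopted only if the tag scores close to one throughout. Failing that, control scores will accompany the primary endpoint.

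Interpretation. We will separate the effects as V(variant)/V(reagent) = [V(variant)/V(tag)] × [V(tag)/V(reagent)]. Rescue of the last factor will suggest protection from general expression stress. A mutation-specific claim will require lower viability with variant than with normal desmin.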